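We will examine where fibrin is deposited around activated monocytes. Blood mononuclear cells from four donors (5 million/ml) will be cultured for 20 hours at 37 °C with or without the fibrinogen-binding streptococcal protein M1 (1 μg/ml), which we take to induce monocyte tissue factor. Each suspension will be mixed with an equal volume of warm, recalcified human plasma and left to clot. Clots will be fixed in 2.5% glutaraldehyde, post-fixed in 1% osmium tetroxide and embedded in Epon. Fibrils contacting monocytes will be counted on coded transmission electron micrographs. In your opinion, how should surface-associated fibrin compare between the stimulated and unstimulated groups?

The comparison depends on where thrombin first appears. Monocytes bearing tissue factor should generate it at their surfaces within a minute or few, whereas unstimulated mixtures should clot more slowly, roughly over ten minutes or longer, largely through dispersed contact activation. Thrombin diffuses some tens of micrometres in ten seconds, so the effect will spread, but the earliest and strongest production remains at the cell, favouring a dense local mesh.

One concern is that M1 binds fibrinogen and can form aggregates resembling fibrin. After mixing, M1 is at 0.5 μg/ml, roughly 5 nM as a dimer, against about 1.5 mg/ml fibrinogen, or 4 μM. Even at four fibrinogens per dimer, M1 runs out after binding about 0.5% of the supply, while thrombin can convert nearly all of it. To rival fibrin, these complexes would have to assemble into fibrils and concentrate on monocytes. Fibrinogen excess of several hundredfold instead favours small, saturated complexes over extended networks. Cell-bound M1 could add a thin coat, but is unlikely to supply many long fibrils.

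A second concern is that both groups eventually exhaust their fibrinogen, giving similar total fibrin. This would erase the difference only if the final network were independent of how it formed. However, fibres laid down early around an active cell largely stay there, and higher local thrombin produces more numerous, finer fibres. Control monocytes will have incidental contacts, and some tissue factor induced by culture, which should narrow the contrast without removing it.

Stimulated monocytes should therefore show more surface-associated fibrin, with a denser mesh contacting and extending from their membranes, while unstimulated cells lie in a looser network with fewer contacts. The extra fibrils are best read as true fibrin from tissue factor-driven clotting, although the fold difference cannot be predicted from these details.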